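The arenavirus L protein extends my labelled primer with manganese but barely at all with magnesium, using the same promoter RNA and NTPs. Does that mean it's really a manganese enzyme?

No, not on that evidence. Manganese often rescues weak polymerase reactions by relaxing substrate requirements, so a suboptimal primer or promoter is more likely. Magnesium is still the probable cofactor in cells.

Titrate magnesium from 2 to 15 mM, since NTPs chelate it roughly one for one, and compare 5 mM magnesium with and without 0.5 mM manganese. If magnesium alone stays poor, check that both promoter strands are present and try a short, matched primer at higher concentration.

Manganese also activates the L protein's endonuclease and encourages misincorporation, so check product sizes and include a no-NTP lane and, ideally, a polymerase active-site mutant. If those are clean, manganese is fine for routine assays, though I would use magnesium for fidelity or inhibitor work.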